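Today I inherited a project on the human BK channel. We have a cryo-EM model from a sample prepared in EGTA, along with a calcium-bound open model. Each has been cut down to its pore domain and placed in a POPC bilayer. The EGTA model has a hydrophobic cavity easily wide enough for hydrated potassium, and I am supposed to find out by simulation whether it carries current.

Simulated currents come from counting ions that cross whatever shape the protein is allowed to take. If I restrain the backbone, the inner helices cannot close in and let the cavity dewet, so a closed channel could conduct like an open one. I will restrain both models only while they fill, then remove all protein position restraints for at least 200 ns without voltage, until hydration and helix spacing plateau. Voltage runs stay unrestrained too. Only water and current both far below the open model's will count as non-conducting.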